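Bare glass surrounds the tissue on a microscope slide. Software locating a small infrared image within that slide can prefer a wrong position straddling the tissue's edge, because its score, mutual information, rewards any consistent pairing, even tissue with glass.

Similarly, disease genes look unusually connected beside random genes, partly because they concentrate in biological functions that have unusual network positions anyway. In each case, the make-up of a sample moves a score that is read as measuring something else.

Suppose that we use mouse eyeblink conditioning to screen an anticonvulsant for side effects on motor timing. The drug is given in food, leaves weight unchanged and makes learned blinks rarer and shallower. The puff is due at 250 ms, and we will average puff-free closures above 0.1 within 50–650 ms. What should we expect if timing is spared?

The two averages will be drawn from different mixtures, and the one with more background will take on more of its character. Our glass is the small random lid movement that passes 0.1, and treated mice are enriched for it as disease genes are for certain functions. Expect more variable latencies, drawn toward 350 ms, with onset delayed more than peak. The drug would be wrongly blamed for mistiming.

To separate weak learning from poor timing, plot amplitude against latency, confirm that the groups' amplitudes overlap, and fit onset and peak separately with:

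`latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Report the fit without amplitude as well, and treat a delay found only there as possibly due to weak learning.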